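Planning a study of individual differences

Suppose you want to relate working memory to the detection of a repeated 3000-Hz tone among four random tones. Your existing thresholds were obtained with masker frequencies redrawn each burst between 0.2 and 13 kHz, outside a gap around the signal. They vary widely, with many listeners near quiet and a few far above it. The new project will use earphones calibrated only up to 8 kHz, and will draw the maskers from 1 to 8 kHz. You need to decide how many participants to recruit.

Widely scattered thresholds of this kind arise largely because people differ in how well they pick out a steady tone from changing ones. The gap limits energetic masking, so those who segregate the signal approach quiet, while those who cannot may need tens of decibels more.

Restricting the masker to three octaves around the signal can take away most of the good listeners' advantage. Typical thresholds may rise about 20 dB, reaching those for on-frequency maskers, while poor listeners change little. The spread may fall by something like half. A density correction, 10 log10(old width/new width) in octaves excluding the gap, misses this because it adds the same few decibels to everyone.

Base recruitment on the masker you will actually use.

1. Measure quiet thresholds in pilot listeners who represent your population, and express all masking relative to them.
2. Obtain an energetic reference with the same number, level and timing of tones, placed within a third of an octave of the signal. Set narrow-range starting levels and ceilings above it, so that clipped tracks do not compress the spread further.
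3. Interleave broad and narrow ranges, repeating each. Add a condition with matched tones per octave if you need to attribute the change to bandwidth.
4. Estimate reliability for each range as one minus the ratio of measurement-error variance to the total variance of listeners' scores.
5. Multiply the underlying correlation you wish to detect by the square root of the product of the narrow-range and memory-test reliabilities. Call the result r. For 80% power at a two-sided 5% level, recruit about (2.80/atanh r)² + 3 people.

The expected shift and shrinkage rest on sparse evidence, so let the pilot decide. If little reliable variation survives, restoring the broad range may help more than recruiting extra participants.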